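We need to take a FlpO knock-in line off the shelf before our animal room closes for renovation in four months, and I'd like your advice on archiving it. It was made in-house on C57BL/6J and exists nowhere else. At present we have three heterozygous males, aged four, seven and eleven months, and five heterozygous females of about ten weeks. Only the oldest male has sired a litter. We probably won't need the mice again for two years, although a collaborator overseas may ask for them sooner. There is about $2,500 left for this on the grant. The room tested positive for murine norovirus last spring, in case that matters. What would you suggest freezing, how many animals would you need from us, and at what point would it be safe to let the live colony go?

I would freeze sperm from two males, ideally all three. It suits a single allele on C57BL/6J, ships easily, and should fit your budget. Expect roughly $500 to $1,500 for freezing, but get a quote including an IVF test and storage.

1. This week, confirm the genotypes and pair each younger male with one or two of your females. This tests fertility and produces backups. Keep the proven male, since eleven months is usually still fine for sperm.

2. At four to six weeks, once pups are born, send us the males after about a week apart from the females. Collection is terminal, so hold one back until the first samples pass. Aim for 10 to 20 straws per male, kept separate, and save tissue for genotyping.

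3. By week eight, have a thawed sample tested by IVF with C57BL/6J eggs, because motility alone does not prove fertility. For an irreplaceable line, I would spend the remaining money on embryo transfer. Genotyped blastocysts are the cheaper, less conclusive alternative.

4. Let the colony go once that test has produced carrier pups, around weeks twelve to thirteen, and the straws are split between two sites. If it fails, the backup sons will be just old enough for another freeze before closure, but reserve quarantine space elsewhere in case the schedule slips.

Embryo freezing is better for preserving several alleles together or recovering homozygotes directly, but it costs more and five donors leave little margin.

Norovirus does not prevent archiving. Declare it when transferring the mice, and recover by transferring washed IVF embryos into clean recipients. Budget separately for that recovery, and allow about three months to reach breeding age.

Offer the line to MMRRC or EMMA now, too. If accepted, archiving is often free and they can supply your collaborator. Otherwise, send straws in a dry shipper with the genotyping protocol.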